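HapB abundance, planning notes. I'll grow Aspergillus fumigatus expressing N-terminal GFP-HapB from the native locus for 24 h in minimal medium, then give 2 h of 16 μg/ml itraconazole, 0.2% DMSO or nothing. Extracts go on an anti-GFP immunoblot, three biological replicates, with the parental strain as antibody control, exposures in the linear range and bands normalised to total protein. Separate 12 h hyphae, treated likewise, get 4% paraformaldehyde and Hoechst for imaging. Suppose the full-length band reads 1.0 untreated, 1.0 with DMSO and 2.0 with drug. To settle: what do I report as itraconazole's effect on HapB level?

Report that itraconazole (16 μg/ml, 2 h) raised HapB abundance about twofold relative to DMSO, measured as full-length GFP-HapB expressed from the native locus.

The relevant comparison is drug against vehicle, 2.0/1.0. DMSO matches the untreated sample, so the solvent contributes nothing detectable. The parental strain establishes band specificity, while linear exposures and total-protein normalisation make the ratio quantitative.

Could the GFP, at about 27 kDa, interfere with HapB folding or its assembly into the CCAAT-binding complex? The same fusion is present in all three conditions, so a constant effect on expression or stability cancels in the ratio. To create this increase, the tag would have to confer a drug-specific change in synthesis or turnover, and nothing here suggests that. The fusion is also the strain's only HapB, so a serious loss of function would be evident as poor growth beside the parent. The tag gives me no reason to discount the doubling.

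For the figure, show the blot, the total-protein stain and all three replicate values with their mean and spread, and run any statistics on log-transformed intensities. The result describes protein abundance at harvest, which could rise through faster synthesis or slower degradation. Use the Hoechst-stained 12 h hyphae to describe localisation, and take the fold change from the blot.

Results wording: "Itraconazole treatment for 2 h increased GFP-HapB abundance approximately twofold over the vehicle control."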